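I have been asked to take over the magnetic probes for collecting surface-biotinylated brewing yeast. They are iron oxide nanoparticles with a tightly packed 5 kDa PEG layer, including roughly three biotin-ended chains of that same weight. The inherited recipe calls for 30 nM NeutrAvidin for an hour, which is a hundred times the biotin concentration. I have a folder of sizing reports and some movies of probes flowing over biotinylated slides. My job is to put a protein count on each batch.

A landing in those movies requires a protein that first found a biotin during incubation. That earlier encounter worries me, because three small end groups will spend most of their time hidden among equally long chains. For streptavidin on gold, k can sink to about 10²–10³ M⁻¹s⁻¹. Putting our concentration and time into f = 1 − exp(−kCt) gives 1–10% occupancy. Most probes would be bare despite the excess, and sizing wouldn't tell me.

That is thin support for NeutrAvidin on iron oxide, so I need my own titration. Above all, I need to shorten the filler to 3 kDa while keeping the 5 kDa tether.

I'll drip both versions into stirred protein at 30, 300 and 3,000 nM, wash them, and match particle counts. Then I'll measure initial landing rates, subtract a blocked slide, and check that I'm well below the transport limit. If the new coating levels off, that becomes my reference.

Assuming landings scale with protein count, I can report m = N × (rate/reference rate), with N at most three, alongside the bare fraction, exp(−m).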